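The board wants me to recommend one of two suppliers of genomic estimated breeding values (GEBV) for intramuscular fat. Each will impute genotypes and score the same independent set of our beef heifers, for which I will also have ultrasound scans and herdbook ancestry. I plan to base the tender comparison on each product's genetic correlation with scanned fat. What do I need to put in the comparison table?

Estimate each supplier's GEBV residual variance in its own bivariate REML fit with scanned fat. I'll free the residual covariance too, since the same heifers are scored and scanned.

With imputed genotypes and herdbook pedigrees, estimated heritability of beef GEBV can sink to roughly 0.4. If I locked the residuals near zero, both products would appear fully heritable by construction, and I would miss any variation that doesn't follow our pedigree. My table will show each supplier's GEBV heritability, calculated as additive over total variance, beside its genetic correlation, with standard errors on all four figures.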